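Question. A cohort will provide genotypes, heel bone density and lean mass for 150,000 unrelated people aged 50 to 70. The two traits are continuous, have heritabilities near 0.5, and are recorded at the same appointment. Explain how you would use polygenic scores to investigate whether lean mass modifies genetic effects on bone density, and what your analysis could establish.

Model answer. The labels "exposure" and "outcome" are the analyst's choice here, since the design imposes no order on them. If nature uses the opposite order, the exposure already incorporates the outcome, and a model using it partly explains the outcome with itself.

Muscle loads bone, but skeletal condition might also modify a genetic effect g on muscle. Lean mass would then contain g × density. An interaction score would pick up g, and its product with measured lean mass would contain roughly g² × density. This inflates the coefficient and suggests modification in the wrong direction, with or without robust standard errors.

The appropriate multiplier is therefore the additive polygenic score for lean mass. Standardize both traits and divide the cohort 80:20. In discovery, scan density for additive and variant-by-lean-mass effects, and scan lean mass additively. In the target set, standardize the three scores and confirm that the lean mass score predicts its trait. Test interaction score × lean mass score, adjusting for measured lean mass, both density scores and covariates. Repeat with the traits interchanged, and correct for both tests.

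Two significant results may reflect mutual modification. A single one supports that direction, without proving causation, provided the opposite test had reasonable power.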